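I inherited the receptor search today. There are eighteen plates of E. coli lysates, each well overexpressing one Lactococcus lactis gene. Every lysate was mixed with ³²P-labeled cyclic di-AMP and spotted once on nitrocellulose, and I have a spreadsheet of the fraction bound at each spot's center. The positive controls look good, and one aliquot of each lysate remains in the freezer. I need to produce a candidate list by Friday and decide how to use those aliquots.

A rushed ranking of all the raw fractions would mistake differences between plates for binding, so I will score each plate separately.

Do I also need a second full pass with a competitor? I would if the probe were pppGpp. The many GTP-binding proteins in lysates capture that nucleotide too, and their signal can keep a selective binder below the cutoff. Screening everything with and without 100 µM unlabeled GTP can then reveal proteins that would never have been retested.

But this probe is cyclic di-AMP. It is not a GTP look-alike, and ordinary GTP sites do not capture it. Adding GTP would have no such background to remove, so I have no reason to spend the library on it.

I will use the usual sequence. For each plate, I will calculate Z = (fraction bound − plate mean)/plate standard deviation, leaving out controls, and list wells above 2.5. Their spare aliquots will go toward repeats and competition with unlabeled cyclic di-AMP. Whatever holds up gets purified for a binding curve.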